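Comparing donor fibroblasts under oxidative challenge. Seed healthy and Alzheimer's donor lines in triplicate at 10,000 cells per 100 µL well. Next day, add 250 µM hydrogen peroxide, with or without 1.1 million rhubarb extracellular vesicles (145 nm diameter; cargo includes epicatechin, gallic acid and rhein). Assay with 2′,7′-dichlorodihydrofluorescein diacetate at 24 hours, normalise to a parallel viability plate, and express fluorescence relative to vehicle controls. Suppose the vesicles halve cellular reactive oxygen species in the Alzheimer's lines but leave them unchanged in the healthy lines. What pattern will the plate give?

I first wonder whether the phenolic cargo could quench the probe and imitate protection. A 145 nm vesicle holds about 1.6 × 10⁻¹⁸ L, so 1.1 million hold roughly 2 pL. Even at a generous 100 mM of phenolics, that is 0.2 pmol, or 2 nM in the well. Complete uptake into roughly 20 nL of cells would give only about 10 µM, whereas halving fluorescence by collisional quenching typically takes millimolar concentrations or more. Quenching would also tend to dim both sets of lines.

Could the cargo simply consume the peroxide? Each well receives 25 nmol, roughly 100,000 times my cargo estimate, so direct scavenging is negligible. Cells and medium will probably clear that peroxide within a few hours, which means the 24-hour reading reflects the cells' own continuing oxidant production. That is the quantity the vesicles are supposed to change, and the viability plate corrects for cell loss.

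I therefore expect the plate to follow the biology. After background subtraction and normalisation, Alzheimer's wells with vesicles should read roughly half their peroxide-only counterparts, while healthy wells should read about the same with or without vesicles. For illustration, an Alzheimer's line at three times vehicle would fall to about 1.5 times.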